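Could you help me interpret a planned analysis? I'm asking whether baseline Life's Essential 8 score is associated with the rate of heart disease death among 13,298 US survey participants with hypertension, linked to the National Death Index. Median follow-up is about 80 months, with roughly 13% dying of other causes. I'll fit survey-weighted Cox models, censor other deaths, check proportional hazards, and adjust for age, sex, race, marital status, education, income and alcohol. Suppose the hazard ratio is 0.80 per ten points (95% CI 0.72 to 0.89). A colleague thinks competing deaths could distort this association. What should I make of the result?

You can read the result as it stands. Among adults with hypertension, each ten-point higher baseline score is associated with a 20% lower rate of heart disease death, with a confidence interval of 11% to 28% lower, after adjustment for your covariates. Competing deaths do not undermine that interpretation.

A Cox model that censors other deaths estimates the cause-specific hazard, which is the rate of heart disease death among people still alive. That is exactly the quantity you asked about. Someone who dies of cancer in year four contributes four years at risk and then leaves the comparison, as they should. Estimating this rate does not require you to assume that the causes of death are independent, so it remains valid even if low scores also predict death from other causes.

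Your colleague's concern would matter if you converted the model into the probability of dying of heart disease by a given time. One minus the Kaplan–Meier estimate overstates that probability, because it treats people who have died of something else as though they could still die of heart disease. With 13% dying of other causes, the overstatement would be modest but noticeable, and you would use a cumulative incidence function for that purpose.

A Fine–Gray model also concerns cumulative incidence. If higher scores go with fewer deaths from other causes, its ratio would probably lie a little closer to one, since high scorers stay alive and at risk for longer. That difference would reflect a different question and would not reveal a bias in your estimate.

Keep the planned model, and report 0.80 (95% CI 0.72 to 0.89) as the adjusted cause-specific hazard ratio per ten points, stating that other deaths were censored when they occurred.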